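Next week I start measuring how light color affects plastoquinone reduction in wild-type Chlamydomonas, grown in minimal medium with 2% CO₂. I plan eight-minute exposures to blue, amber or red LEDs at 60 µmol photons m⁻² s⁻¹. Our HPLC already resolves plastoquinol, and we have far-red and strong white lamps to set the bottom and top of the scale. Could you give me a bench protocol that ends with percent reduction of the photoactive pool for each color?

Plan to report the reduced fraction of total plastoquinone first, because your white lamp will not define the top of the scale. Brief saturation may reduce about half the total, while several minutes of moderate light can reach roughly two-thirds. Plastoquinol probably exchanges with stored plastoquinone during the longer exposure.

1. Collect 10–15 million cells on each glass-fiber filter, using replicate cultures. Illuminate them on the filter, keeping the duration identical across colors.
2. Grind in dry-ice-cold ethyl acetate with the treatment light still on.
3. For the oxidized reference, give ten minutes of far-red light above 700 nm at 50 µmol m⁻² s⁻¹. Confirm that 20 µM DCMU gives the same value.
4. For the reduced reference, give 30 seconds of white light at 2,000 µmol m⁻² s⁻¹. Confirm it with 5 µM DBMIB added one minute earlier. Agreement supports saturation of the quickly accessible pool, but your eight-minute samples can still go higher.
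5. Split every extract, fully reduce one aliquot with 5 mM NaBH₄, and run both. Calculate F as the untreated plastoquinol signal divided by the treated signal.
6. Tabulate F for each color and both references, along with spectrum, intensity and duration.
7. Add the index 100 × (F − F_ox)/(F_red − F_ox). Never clip or discard values above 100%, which indicate reduction beyond the calibrated pool. Even lower values may not be literal thylakoid percentages. Propagate reference uncertainty, since the denominator is only around 0.3.
8. If anything overshoots, run a time course and track total plastoquinone per cell to test for recruitment or synthesis. Exchange remains an inference.
9. Cross-check the references with two-hour dark incubations. Aerated cells should approach F_ox, and anoxic cells should approach F_red. Avoid validating with the fluorescence parameter qL, which can stay near 1 despite strong reduction.

These expectations rest on limited evidence from CO₂-supplemented cells on filters, so recalibrate for every strain and growth condition.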